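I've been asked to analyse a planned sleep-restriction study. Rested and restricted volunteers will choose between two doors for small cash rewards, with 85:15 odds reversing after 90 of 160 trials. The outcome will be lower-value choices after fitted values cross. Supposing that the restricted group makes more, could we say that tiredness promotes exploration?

The outcome records which door was opened, and different processes can open the same door. Whenever a measure has an extra source, groups rich in that source seem rich in the thing being measured. I remember this from protein assays based on a probe's tumbling: leftover DNA and RNA mimic binding, probably by increasing viscosity.

My extra source would be habit. Should tired people lean on it more, we would describe their rigidity as a taste for novelty.

So that result alone wouldn't establish exploration. Once the odds flip, choosing the lower-valued door generally means returning to the earlier favourite, a tendency that can continue for dozens of trials after values have crossed. I'll give each door a choice trace, starting at zero and updated as H ← H + η(c − H), where c is 1 when chosen and otherwise 0. Fitting entire sessions with η free, I'll cross-validate group differences in trace weight, randomness and learning rates, then check by simulation that these are separable.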